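An immunologist would naturally assume that swapping glucose for galactose starves activated dendritic cells. Glycolysis does fall, but respiration rises and keeps energy flowing. The growth regulator mTORC1 stays on and appears indifferent to glucose, although real glucose shortage turns it down.

A microbiologist might equally trust a mutant that lacks an antibiotic's first biosynthetic gene and makes none in culture. It can still protect roots, probably by completing the antibiotic from an intermediate available in soil.

Each investigator closes one supply line and mistakes that for closing them all.

Exercise

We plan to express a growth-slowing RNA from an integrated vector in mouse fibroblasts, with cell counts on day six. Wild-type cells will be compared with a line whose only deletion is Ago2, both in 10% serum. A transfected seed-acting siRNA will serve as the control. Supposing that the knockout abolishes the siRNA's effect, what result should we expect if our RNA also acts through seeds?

Solution

Cell counts cannot show whether a backup has replaced a missing component. Ago2 corresponds to glycolysis or the first enzyme, and the remaining Argonautes to respiration or the borrowed intermediate. Growth might stay slow, inviting a false verdict of RNAi independence.

The analogies cannot tell us that delivery matters. That is known from human HCT116 cells, where expressed shRNAs can keep working after Ago2 loss stops transfected siRNAs. Other labs' results are mixed, so in fibroblasts this is a suspicion to check.

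Add at least two established seed-acting shRNAs and a scrambled hairpin, matching vector, selection and timing. Check expression and compare within genotypes. Unrescued growth argues against RNAi only when these controls are rescued. Otherwise, conclude that Ago2 is dispensable and RNAi remains possible.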